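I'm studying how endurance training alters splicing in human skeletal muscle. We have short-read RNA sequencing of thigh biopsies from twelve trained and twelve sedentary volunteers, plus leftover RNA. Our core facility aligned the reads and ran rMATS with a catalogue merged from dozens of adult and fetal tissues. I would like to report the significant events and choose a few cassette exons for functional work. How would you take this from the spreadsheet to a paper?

What stands out is that your catalogue spans dozens of tissues, while your RNA comes from one. Because rMATS derives events from the annotation, isoforms absent from muscle create extra comparisons and can substantially lengthen your significant list. Some added calls will be real, and others may contain a path that does not exist in your biopsies. Borrowing of reads from expressed isoforms is the likely cause, though that is untested. A stricter P cutoff will not remove every false call.

1. Build a second annotation from isoforms supported in either group. Be generous, since heavy pruning loses real events.
2. Run it on the existing alignments. Annotation also affects mapping, so realigning now would confuse the comparison.
3. Match events by coordinates, allowing the two paths to exchange labels. Flag calls unique to the merged catalogue, but do not discard them automatically.
4. Put most of your effort into verifying both paths of each significant event. Each whole path should fit a transcript supported by long reads or independent muscle data. Otherwise, require split reads across every defining junction. For cassette exons, count the upstream inclusion, downstream inclusion and skipping junctions separately, because summed inclusion counts can hide a missing junction. Pool all volunteers so that isoforms confined to one group survive.
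5. Report unsupported calls divided by all significant calls for each annotation, and show how that fraction changes with the minimum read count.
6. Consider a second opinion from EventPointer BAM, which builds its splice graph mainly from alignments. MAJIQ also tends to be stable across annotations, although it still makes false calls. The ability to discover new junctions does not by itself protect a tool.
7. Use your leftover RNA to confirm the chosen exons by RT-PCR.

The evidence for this effect comes from synthetic genes, and these checks are not a validated filter, so rely on step 5 to judge its size in your data.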